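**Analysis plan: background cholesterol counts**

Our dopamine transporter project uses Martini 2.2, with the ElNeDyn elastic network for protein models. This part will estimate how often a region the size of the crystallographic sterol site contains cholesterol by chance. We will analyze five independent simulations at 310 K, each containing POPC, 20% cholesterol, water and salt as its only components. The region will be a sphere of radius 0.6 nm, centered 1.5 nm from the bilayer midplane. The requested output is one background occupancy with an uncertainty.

Count the frames in which the sphere contains a cholesterol hydroxyl bead, and divide by the number of frames analyzed. That fraction is the background occupancy.

Such a count needs extra care when the site is formed by a monoamine transporter modeled with Martini 2.2 and ElNeDyn. There, a core-facing tyrosine, Y274 in the human dopamine transporter, turns into the membrane and cholesterol binding changes considerably. These five boxes contain no protein. With no side chain present to change orientation, the explanation for that movement has no bearing on this measurement, and we will follow the usual procedure.

1. We will discard the equilibration period from each run and take the remaining frames at equal time intervals.

2. We will center the bilayer in every frame, so that the sphere remains at the specified height above or below the midplane.

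3. We will place copies of the sphere on a regular lateral grid in both leaflets. All lateral positions are equivalent on average in a uniform bilayer, so using many of them improves sampling.

4. For each sphere and frame, we will record one if any cholesterol hydroxyl bead lies within 0.6 nm of its center, and zero otherwise. Distances will account for periodic boundaries. A sphere containing two such beads will still score one.

5. We will average the scores over spheres and frames to obtain a single value for each simulation.

6. We will calculate the mean of the five values and its standard error, which is their standard deviation divided by √5. Individual spheres and frames will not be treated as independent replicates, since they sample the same lipids.

7. We will record the radius, height, chosen bead, temperature and lipid composition, because the background value depends on these choices.

The simulations will be used as specified, and the mean and standard error will be delivered as the project's background occupancy.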